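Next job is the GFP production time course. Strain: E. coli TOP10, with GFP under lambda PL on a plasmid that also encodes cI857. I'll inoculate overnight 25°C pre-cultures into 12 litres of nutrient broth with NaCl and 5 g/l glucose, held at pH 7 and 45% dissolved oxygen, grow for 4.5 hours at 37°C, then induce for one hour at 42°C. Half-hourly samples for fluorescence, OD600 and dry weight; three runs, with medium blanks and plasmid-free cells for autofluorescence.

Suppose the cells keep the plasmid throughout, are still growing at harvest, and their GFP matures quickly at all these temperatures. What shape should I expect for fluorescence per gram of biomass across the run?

The intended curve is a low, flat baseline for 4.5 hours followed by a sharp rise at 42°C. Suppose that reading proves wrong although the three runs agree and both controls look normal. Medium blanks and plasmid-free cells measure background light, but neither contains the promoter, so neither shows whether it was off before induction.

That points back to the transfer from 25°C to 37°C. The cI857 repressor holds PL tightly at about 30°C and below, but loses activity progressively through the mid-thirties. At 37°C, substantial partial expression is likely. The growth phase also lasts 4.5 times as long as the induction, so even synthesis at a tenth or a fifth of the full rate would visibly lift the baseline. With the plasmid retained and maturation fast, that expression will register promptly. Its exact size depends on the construct and repressor supply.

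A second possibility is optical attenuation as the culture thickens, which could flatten the late readings. This should be modest in nutrient broth and is avoided by diluting samples into the linear range. It would not explain an early rise in fluorescence per gram.

The expected curve therefore starts low, reflecting the repressed 25°C inoculum, and climbs during the 37°C phase, probably within the first few samples. It may bend towards a plateau as dilution by growth balances synthesis. The shift to 42°C should add a further rise as the remaining repression is lost, but from an already elevated level, giving a smaller fold induction than a truly repressed culture would. The first 4.5 hours should be described as partial induction. For a flat baseline followed by a sharp rise, growth should be at 28–30°C, with extra time to reach the same density. A plasmid-bearing culture held at that temperature would supply the missing uninduced control.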